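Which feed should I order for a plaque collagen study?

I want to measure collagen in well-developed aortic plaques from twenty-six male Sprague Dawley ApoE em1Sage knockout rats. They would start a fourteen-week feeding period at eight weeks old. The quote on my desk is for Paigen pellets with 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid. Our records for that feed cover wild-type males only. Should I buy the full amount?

Best answer: Buy a small bag first. Young male em1Sage knockouts on the Sprague Dawley background die within roughly a fortnight on that formula. Wild-type males live through four months of it, so your existing records cannot vouch for the knockouts. Not every lab gets the same outcome, which is why you should test your own animals.

Feed three or four knockouts for a minimum of four weeks, with matched knockouts on normal diet beside them. Look at their breathing and activity twice a day under approved humane endpoints, bearing in mind that a rat can look fine shortly before dying.

At the first death or sign of distress, stop the feed, euthanize any rat reaching an endpoint and have casualties necropsied quickly. Since normal diet gives only mild root lesions, your next move would be to pilot a Paigen formula with 15% fat or a Western formula lacking cholic acid.

Place the bulk order once a recipe has left all its pilot rats well, then run the study with ongoing monitoring and normal-diet controls.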